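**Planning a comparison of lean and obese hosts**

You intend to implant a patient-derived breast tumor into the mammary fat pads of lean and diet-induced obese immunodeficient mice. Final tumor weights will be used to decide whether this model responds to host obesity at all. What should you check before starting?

**Problem:** One site can conceal a host effect. With MDA-MB-231, Rag1-null strain differences are detectable in the flank but not the fat pad, while stromal integrin α11 loss shows the reverse. Your tumor's response to obesity may also depend on location.

**Action:** Add separate flank groups for both diets. Use females of the same age, with equivalent implantation and analgesia at both sites. Verify placement, weigh the tumors and test the diet-by-site interaction. Describe a negative result as applying to that site alone.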